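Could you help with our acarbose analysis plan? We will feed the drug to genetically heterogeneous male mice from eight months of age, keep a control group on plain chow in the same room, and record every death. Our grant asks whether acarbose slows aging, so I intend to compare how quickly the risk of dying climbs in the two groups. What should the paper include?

Build the paper around Kaplan–Meier curves and a Cox hazard ratio, which address survival. The aging claim needs more than this cohort.

In genetically diverse females, the benefit of rapamycin or caloric restriction can fall very differently on Gompertz slope and baseline across cohorts with different food and housing, even when hazard ratios match and one split is highly significant. Whether acarbose in males behaves that way needs checking.

I would fit log hazard = a + bt from eight months and overlay each arm's age-binned log hazards. Try one refit starting after the first 5–10% of deaths, and another censoring survivors once 90–95% have died. A poor fit or a changed conclusion means reporting curves and age-specific hazard ratios. Otherwise, give a and b with intervals for these animals alone.

Then estimate the differences in slope and baseline effects between this cohort and an independent one, also started at eight months. Only a recurring split earns a label, limited to the conditions it recurs in. Write the first paper about survival, and budget for another cohort.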